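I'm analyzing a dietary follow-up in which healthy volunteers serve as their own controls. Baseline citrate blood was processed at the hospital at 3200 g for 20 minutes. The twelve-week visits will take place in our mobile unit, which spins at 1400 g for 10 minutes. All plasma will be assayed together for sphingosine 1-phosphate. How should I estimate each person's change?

Simple subtraction would mix diet with processing. A long spin at 2000 g or more can nudge S1P upward, conceivably by compressing red cells, so the gentler mobile protocol could create an apparent decline. If it leaves abundant platelets, it could create an increase instead.

Use the hospital protocol at follow-up if you can. Otherwise, proceed as follows.

1. Count platelets in fresh plasma at both sites. Although 10 minutes at 1000–2000 g can eliminate most of their contribution, success varies by laboratory without a known explanation.
2. If mobile counts are high, centrifuge the separated plasma again at 15,000 g for 10 minutes before freezing. Anticipate modestly lower mobile readings only after confirming clearance at both sites.
3. Process fresh blood from the same donors both ways. This check matters because evidence across laboratories is inconsistent. Calculate R = exp(mean(ln(mobile/hospital))) and its confidence interval.
4. With citrate dilution handled identically, calculate change = follow-up − R × baseline, carrying R's uncertainty into your conclusion.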